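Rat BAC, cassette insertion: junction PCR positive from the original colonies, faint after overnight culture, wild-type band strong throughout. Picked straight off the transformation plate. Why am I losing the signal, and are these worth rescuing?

Most likely your colonies are mixed, with unmodified BAC taking over in culture. They're worth one rescue attempt.

- For mixed cells or BAC copies, restreak the original colonies twice on the cassette antibiotic plus chloramphenicol, and keep both in liquid culture. Screen 8 to 12 singles for both junctions and loss of the wild-type band.
- If both bands persist, electroporate dilute miniprep DNA into DH10B and select for the cassette, which separates the BAC copies.
- Leftover donor on the plate can also give artefactual junction products that fade with growth. If every restreaked colony is resistant but wild type, suspect template plasmid carryover, and repeat with DpnI-treated, gel-purified cassette.

The shorter wild-type product amplifies preferentially, so don't write off a clone on band intensity. If the cassette is rpsL-kanamycin and even retransformed clones lose the junctions, try rebuilding with it reversed, since one orientation may be unstable at your locus.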